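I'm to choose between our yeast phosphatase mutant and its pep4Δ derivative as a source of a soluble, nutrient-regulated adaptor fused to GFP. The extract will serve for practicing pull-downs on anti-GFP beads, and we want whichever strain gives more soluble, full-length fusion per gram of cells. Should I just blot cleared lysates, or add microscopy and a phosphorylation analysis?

This resembles experiments in which a deletion removes several functions and only one gets the credit. Losing Pep4 can bring such an adaptor close to wild-type levels with none visible in the vacuole, possibly because altered nutrient signaling stops destabilizing it. To name the degradation site, I'd need its location, evidence of GFP release and its modification state.

The indirect effect may well occur here. But it produces an error only if I use abundance to infer a route, and I'm being asked for abundance itself. The beads grip GFP, whatever the reason for the adaptor's survival.

I'll just blot. I'll lyse equal cell masses from independent cultures, load equal fractions of cleared lysate, and take the strain with more full-length fusion.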